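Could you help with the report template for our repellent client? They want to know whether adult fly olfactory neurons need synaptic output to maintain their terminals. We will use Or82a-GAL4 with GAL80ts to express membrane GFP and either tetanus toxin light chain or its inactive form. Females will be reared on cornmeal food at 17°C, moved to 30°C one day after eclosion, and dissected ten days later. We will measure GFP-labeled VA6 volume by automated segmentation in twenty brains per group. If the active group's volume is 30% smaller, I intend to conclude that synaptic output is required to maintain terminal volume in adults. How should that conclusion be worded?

Ten days at 30°C will age these flies and could alter their terminals, but both groups get the same heat and food. GAL80ts might leak during development, although rearing at 17°C makes that a modest concern. The inactive toxin matches the burden of foreign protein and the number of UAS transgenes competing for GAL4, so I don't expect unequal GFP expression from that source.

Membrane GFP has to travel to the terminals, and automated segmentation can mistake a dimmer glomerulus for a smaller one. Twenty brains would reduce noise without removing that bias. I can stay accurate by calling the measurement GFP-labeled volume.

What else does the active toxin do? It blocks evoked release by cleaving neuronal synaptobrevin, which also serves membrane trafficking and protein turnover within the terminal. Losing those functions for ten days could shrink or damage an axon even if transmission itself were dispensable. The inactive toxin cleaves nothing, so it leaves both release and housekeeping intact. Either explanation therefore predicts a smaller VA6, and this comparison cannot separate them. That matters for a repellent client, who might infer that any compound silencing these neurons would erode their terminals.

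I also hesitate over “maintain.” Glomeruli can still grow in young adults, and with induction on day one and a single endpoint, some of the difference could be growth that never happened. I should describe a difference between groups without implying loss.

I would write: “Adult-induced expression of active tetanus toxin in Or82a neurons resulted in 30% smaller GFP-labeled VA6 volume than inactive toxin. This does not establish that synaptic output maintains terminals, because synaptobrevin cleavage may also disrupt membrane trafficking, and a single endpoint cannot distinguish shrinkage from reduced growth.” I am confident in that wording, though both alternative explanations remain unproven risks.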